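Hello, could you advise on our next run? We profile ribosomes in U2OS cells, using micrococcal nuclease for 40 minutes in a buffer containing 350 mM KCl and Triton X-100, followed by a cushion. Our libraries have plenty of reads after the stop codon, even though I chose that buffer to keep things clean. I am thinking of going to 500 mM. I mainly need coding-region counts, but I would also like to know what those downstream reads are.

A footprint is whatever RNA remains protected when digestion ends, so your library reflects how far the enzyme got. Downstream fragments hold up in salt but are cut away sooner than coding ones. A short digest at 350 mM favors them, plausibly because salt slows the nuclease. I would skip 500 mM, where the outcome is uncertain.

1. Aliquot one lysate at 100 and 350 mM KCl. At each, try your present digest, an intermediate one, and six times the enzyme for 2.5 hours.
2. Express 3′UTR reads as a percentage of mRNA reads. Expect less with low salt and heavier cutting, but trust your own series, since other groups' findings are mixed.
3. Choose a condition that lowers this percentage while gradients, footprint sizes and 18S rRNA content still indicate intact ribosomes.
4. Separately, try NP-40 with deoxycholate, because Triton can raise the share.

In your existing data, short fragments fading gradually through later stops would argue against readthrough. Purifying tagged ribosomes can test ribosome association, though it cannot establish translation.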